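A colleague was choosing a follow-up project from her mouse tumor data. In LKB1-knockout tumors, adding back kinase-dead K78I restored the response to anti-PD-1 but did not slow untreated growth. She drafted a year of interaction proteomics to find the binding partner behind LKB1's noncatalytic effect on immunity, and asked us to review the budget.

We advised holding the order, because the noncatalytic effect may not exist. K78I reportedly has about a tenth of normal activity, which may suffice for drug sensitivity while falling short for growth control. She should first compare anti-PD-1 responses with vector, wild type, K78I and inactive D194A, matching expression and checking phospho-SIK. Rescue by both mutants would justify the screen. Rescue by K78I alone would point toward LKB1 substrates, provided D194A still binds its partners. The evidence that D194A mimics the knockout concerns transcription, so treatment response needs this direct test.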